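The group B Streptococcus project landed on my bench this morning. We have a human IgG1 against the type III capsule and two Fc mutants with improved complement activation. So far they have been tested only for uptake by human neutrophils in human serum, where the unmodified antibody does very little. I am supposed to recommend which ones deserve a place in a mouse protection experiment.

I cannot write off the unmodified antibody yet. Human complement may overstate the mutants' lead, because a seemingly inactive IgG1 can work in mouse serum and protect mice. That evidence comes from pneumococcus, so I need to check it here. I will titrate all three with human neutrophils in 2.5% serum from our mouse strain, beside 2.5% IgG/IgM-depleted human serum. Each serum gets its own heat-inactivated control (56°C, 30 minutes). I will choose from the raw mouse curves and keep the unmodified antibody as a treatment, at equal and triple doses.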